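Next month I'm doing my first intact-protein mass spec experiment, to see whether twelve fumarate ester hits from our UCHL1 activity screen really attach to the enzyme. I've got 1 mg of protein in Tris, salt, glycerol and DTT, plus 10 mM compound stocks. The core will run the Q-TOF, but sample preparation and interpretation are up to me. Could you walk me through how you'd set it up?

I'd incubate each hit with DTT-free UCHL1 and compare its mass with a DMSO control. DTT consumes fumarates, so removing it matters most.

1. Desalt about 200 µg into 20 mM HEPES, 100 mM NaCl, pH 7.4. Avoid TCEP, which also reacts. Check activity and have the core run untreated protein first.
2. Prepare 50 µL reactions containing 2 µM protein and 20 µM compound at 1% DMSO. Each uses about 2.5 µg. Include DMSO alone and a known covalent UCHL1 inhibitor.
3. Sample after one and four hours at room temperature, quenching with formic acid to 0.5%. Confirm that the core desalts online.
4. In the deconvoluted spectra, look for a gain equal to the compound's full mass. Estimate occupancy as adduct intensity divided by total protein intensity. A shift 14 or 28 Da short suggests methyl or ethyl ester hydrolysis.

One dominant adduct is encouraging, while a ladder suggests indiscriminate cysteine labelling. Retry negatives at 100 µM if soluble, remembering that reversible adducts can be lost during analysis. Bond formation may lag hours behind inhibition, so also try them overnight at 20 µM, checking that an equally aged DMSO control stays active. For the best hits, loss of labelling with the C90S mutant or after blocking the active site supports attachment at the catalytic cysteine.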